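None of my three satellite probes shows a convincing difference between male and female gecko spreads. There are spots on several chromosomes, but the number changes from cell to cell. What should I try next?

I'd first make the signals reproducible, since counts that vary between cells usually mean background or small arrays near the detection limit. Run an 18S control and score 20 complete metaphases per animal, accepting only spots on both sister chromatids.

- If spots fall randomly, halve the probe and wash more stringently, for example in 0.4× SSC at 72 °C for two minutes.
- If the same sites come and go, or 18S is patchy, improve access with pepsin and use fresher slides.
- If patterns become stable and match between sexes in position as well as number, these satellites probably aren't sex markers.

In that case, try C-banding and male versus female comparative genomic hybridisation. If you label more satellites, include some without sex bias, since equal amounts can sit on different arms of the two sex chromosomes. Many geckos have barely differentiated sex chromosomes, best found by RADseq of 10 to 15 animals per sex. Before investing, check whether incubation temperature determines sex in your species.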